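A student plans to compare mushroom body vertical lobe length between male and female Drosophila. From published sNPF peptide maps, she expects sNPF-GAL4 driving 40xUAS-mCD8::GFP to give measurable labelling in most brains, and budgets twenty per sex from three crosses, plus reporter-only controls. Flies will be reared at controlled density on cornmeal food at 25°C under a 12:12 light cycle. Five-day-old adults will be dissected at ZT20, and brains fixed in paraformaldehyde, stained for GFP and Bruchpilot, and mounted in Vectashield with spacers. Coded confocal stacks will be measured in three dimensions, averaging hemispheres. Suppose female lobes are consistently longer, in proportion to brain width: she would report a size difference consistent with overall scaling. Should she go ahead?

Peptide maps do not guarantee what a GAL4 line will label, since a driver may capture only part of a gene's regulation. Here, though, the expectation is reasonable. sNPF is abundant in the Kenyon cells of the α/β and γ lobes, and a strong membrane reporter should outline the vertical α lobe well. The neighbouring α′ lobe may be unlabelled, but that does not prevent a consistent length measurement. Reporter-only controls will reveal leaky expression, and Bruchpilot shows the anatomy independently.

The more relevant question is whether anything besides length differs between the sexes. Driver strength might, particularly with an X-linked insertion, and brighter labelling can push an apparent boundary outward. However, the α lobe ends in a distinct tip that is also visible with Bruchpilot, so this should matter much less than it would for volume or intensity. Heavy membrane GFP expression could disturb axons, but gross defects would be visible, and there is no particular reason to expect it to create a difference proportional to brain width.

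Dissection at ZT20 falls in darkness, yet brief light exposure is unlikely to alter the length of a whole lobe, and both sexes share the time point. Fixation and mounting can shrink tissue, but roughly proportional shrinkage would affect lobe length and brain width together. Coverslip compression could affect the larger female brains more, which the spacers guard against. Measuring in three dimensions handles most differences in tilt, and controlled rearing density limits nutritional effects on size.

Her proposed reading also fits the evidence. Females are generally larger, and proportionally longer lobes would be consistent with overall scaling, without establishing a mechanism or excluding subtler differences in wiring. I am fairly confident that none of these risks undermines that modest claim, and she should go ahead as planned.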